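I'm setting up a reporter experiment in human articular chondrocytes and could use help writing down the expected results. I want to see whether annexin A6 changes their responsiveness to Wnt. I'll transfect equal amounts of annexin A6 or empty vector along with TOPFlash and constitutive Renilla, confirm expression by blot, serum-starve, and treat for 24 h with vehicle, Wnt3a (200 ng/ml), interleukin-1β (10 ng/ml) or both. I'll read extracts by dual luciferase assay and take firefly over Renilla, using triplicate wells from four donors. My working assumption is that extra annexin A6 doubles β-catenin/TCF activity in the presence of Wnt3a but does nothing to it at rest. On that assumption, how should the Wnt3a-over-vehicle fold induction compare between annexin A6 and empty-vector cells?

Let's put four numbers on the board. We set empty vector with vehicle to 1 and empty vector with Wnt3a to F. Our assumption makes the annexin A6 values 1 and 2F, provided that the light ratio tracks TCF activity.

Now we ask what else each ingredient does. The transfection reagent and plasmid DNA can stress chondrocytes, and starvation lowers protein synthesis, but both arms experience these. The annexin construct might compete for transcription machinery or alter Renilla or basal firefly output. Any constant scaling cancels, however, because we divide each construct's Wnt3a value by its own vehicle value. Likewise, a general effect of Wnt3a or its carrier cancels between constructs. To erase our result, we would need a roughly twofold TCF-independent effect specific to annexin A6 plus Wnt3a, and nothing here makes that likely. FOPFlash and raw Renilla counts would check it.

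Interleukin-1β is a more credible source of promoter effects, since it can stimulate the viral promoters often used for Renilla and annexin expression. That deserves attention in the cytokine wells, but none of those wells enters the comparison we're making.

Finally, some firefly output comes from the minimal promoter and won't double. Even if all the resting signal were such background, a tenfold induction would become nineteenfold, and a threefold induction would become fivefold. This trims the effect, but would obscure it only if the Wnt response were very weak.

So we write down that Wnt3a-over-vehicle induction should be about twice as large with annexin A6 as with empty vector, perhaps slightly less because of background. The vehicle baselines should be similar, and we calculate the ratio of fold inductions within each donor.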